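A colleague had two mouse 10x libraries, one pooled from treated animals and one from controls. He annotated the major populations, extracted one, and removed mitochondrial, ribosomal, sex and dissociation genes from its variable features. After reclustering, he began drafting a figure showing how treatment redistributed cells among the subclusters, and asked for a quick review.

The figure needs another check, because those subclusters could reflect library preparation. Despite their ordinary appearance, Cmss1 and Cdk8 can be elevated across an entire library. They belong beside Gm42418 and Malat1 among the genes withheld from PCA.

He should return to the full dataset and compare libraries separately in each major population. Genes changing over twofold in one direction in every population should also be withheld, unless they form a coherent program. The evidence is observational and datasets differ, so he should compare the new clusters with his originals.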